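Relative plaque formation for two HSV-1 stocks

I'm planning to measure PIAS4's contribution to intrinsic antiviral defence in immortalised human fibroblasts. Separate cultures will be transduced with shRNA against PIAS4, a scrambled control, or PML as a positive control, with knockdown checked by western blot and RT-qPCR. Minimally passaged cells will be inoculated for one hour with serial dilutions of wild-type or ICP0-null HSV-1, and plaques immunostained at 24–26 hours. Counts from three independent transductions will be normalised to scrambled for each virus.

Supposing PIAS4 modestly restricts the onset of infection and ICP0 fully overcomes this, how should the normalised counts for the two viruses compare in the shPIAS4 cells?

A plaque count measures the probability that an incoming virus starts a productive, spreading infection. Normalising each virus to its own scrambled control removes differences in stock titre and the large baseline defect of the ICP0-null mutant in fibroblasts. What matters is whether any step affects the knockdown and scrambled cultures unequally.

The vector and hairpin can induce interferon responses as well as silencing, and ICP0-null HSV-1 is particularly sensitive to interferon. To hide a modest gain in plaques, however, the PIAS4 hairpin would have to provoke a sustained response appreciably greater than the scrambled one. The vector exposure is shared, and nothing here suggests such a difference. Any polybrene or selection antibiotic is likewise shared, and polybrene's effect on adsorption should be gone after medium changes and passage.

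Knockdown could also slow growth or alter the monolayer. Plaque number is fairly insensitive to small differences in cell number once the sheet is confluent, and a general change in susceptibility would show up with wild-type virus too. Minimal passage limits both deterioration and the outgrowth of cells that have lost knockdown.

The dilution step has a second effect because ICP0-null virus saturates intrinsic restriction at high multiplicity. That could erase the difference in heavily infected wells, but dilutions giving separate, countable plaques generally lie below this threshold. Comparing the same dilutions across cultures preserves the effect, and immunostaining detects the small plaques present at 24–26 hours.

The normalised wild-type count in shPIAS4 cells should therefore be about 1, while the ICP0-null count should be modestly above 1, perhaps twofold to threefold as a rough illustration. Wild-type virus gains nothing from losing a barrier that ICP0 already overcomes, whereas the mutant initiates plaques more often. PML knockdown should give the same qualitative pattern. The mutant will still form plaques less efficiently per particle than wild type, because other restriction factors remain.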